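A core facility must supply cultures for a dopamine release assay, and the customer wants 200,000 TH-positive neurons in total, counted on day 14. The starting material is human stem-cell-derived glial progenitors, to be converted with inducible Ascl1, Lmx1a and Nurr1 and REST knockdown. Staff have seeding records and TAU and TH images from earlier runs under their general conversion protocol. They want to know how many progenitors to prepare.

The usual approach is to divide the order by the historical yield. That treats yield as a fixed property of the cells, although it depends heavily on the medium.

To be counted, a cell must both become a neuron and express TH. Let S be progenitors seeded, Y be TAU-positive neurons obtained per progenitor, and F be the fraction of those neurons expressing TH. The number of TH neurons is T = S × Y × F, so S = T / (Y × F).

For glial progenitors, medium has little evident effect on Y, so TAU counts cannot guide the choice. Its main effect falls on F. The standard recipe, NDiff227 with CHIR99021, SB431542, LDN193189, Noggin and valproate, keeps F low through both its base and its additives. Changing both can raise Y × F about tenfold, and so cut S to about a tenth. This reasoning does not extend to adult fibroblasts, whose Y falls sharply without the cocktail.

The procedure follows from this.

1. Transduce a pilot plate. The next day, add 2 µg/mL doxycycline to the glial medium, and maintain it thereafter.
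2. On day 3, change to B27/Neurobasal containing 2 ng/mL GDNF, 10 ng/mL NT-3, 2 µM LM22A-4 and 0.5 mM dibutyryl-cAMP, with none of the cocktail.
3. Because the expected gain rests on limited replication, run both bases with complete, CHIR99021-free and no cocktail across independent batches.
4. On day 14, count TH and TAU per well to obtain Y and F.
5. Calculate S = 200,000 / (Y × F) for the chosen medium, using the weakest batch to leave a margin.
6. Stain for GFAP and Ki67. Unconverted glia keep multiplying, so total cell number cannot stand in for T.
7. Confirm DDC expression and test potassium-evoked dopamine release around day 21, since TH alone does not guarantee secretion. Even secreting cells may be electrically immature.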